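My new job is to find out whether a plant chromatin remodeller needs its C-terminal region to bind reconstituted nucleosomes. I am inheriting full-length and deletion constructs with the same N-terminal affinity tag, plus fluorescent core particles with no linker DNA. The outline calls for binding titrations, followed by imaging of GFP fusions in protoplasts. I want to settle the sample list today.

Two constructs on one particle would leave me unable to separate the deletion from the tag or the choice of substrate. I know of a DNA-binding enzyme whose truncation loses affinity to an N-terminal tag that its full-length form tolerates. That makes the deleted domain look necessary on short DNA. Take the tags away and the truncation is worse only on longer duplexes. Whether remodellers do this is an open question, which I can settle for ours.

The main change is to make both proteins untagged, by one purification protocol, with contaminating nucleic acid removed. Next I need a length series, since equal binding to cores would say little about particles with flanking DNA. Linkers of 0, 20, 40 and 60 bp seem a reasonable start, though this protein may need others. For each, I will divide the deletion's Kd by the full-length Kd.

In protoplasts, each protein gets N-terminal and C-terminal GFP separately. If they disagree, I can't simply pick the orientation I prefer.

My list is therefore two untagged proteins, four nucleosome substrates and four fusions.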